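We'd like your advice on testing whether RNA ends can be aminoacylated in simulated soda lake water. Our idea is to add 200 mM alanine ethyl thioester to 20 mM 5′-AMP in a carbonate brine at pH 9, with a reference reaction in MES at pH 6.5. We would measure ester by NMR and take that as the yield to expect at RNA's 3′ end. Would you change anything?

I'd change the acceptor to unprotected adenosine. At pH 6.5, AMP gives far less ester than adenosine does, while RNA's terminal diol reacts well, so even your reference would sell RNA short. Adenosine's spare 5′-hydroxyl picks up very little alanine.

My money is on the monoester's extra charge pushing up the diol's pKa. For a brine at pH 9, adenosine is my first try, and it needs to earn its place there. Results already vary from one lab to another in ordinary buffer.

Set up three separate reactions in each medium: 20 mM adenosine, 20 mM AMP, and a short duplex made from 0.5 µM labelled RNA and 0.6 µM complement. Include 500 mM KCl in the reference duplex reaction, and verify every pH after adding thioester. Read the small molecules by NMR and the RNA on a cold, acidic denaturing gel, with a 3′-phosphate-ended control to confirm the site.

Carry on with adenosine wherever it tracks the duplex and stays essentially free of 5′-ester. Anywhere it fails, use the duplex itself.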